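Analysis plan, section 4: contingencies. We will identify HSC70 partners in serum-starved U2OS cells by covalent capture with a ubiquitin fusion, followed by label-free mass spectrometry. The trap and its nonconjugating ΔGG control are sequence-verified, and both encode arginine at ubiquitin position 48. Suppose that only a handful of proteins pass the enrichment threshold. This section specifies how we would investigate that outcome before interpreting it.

A nearly empty list is expected when an HSC70 trap in U2OS cells carries wild-type ubiquitin, and the remedy then is to rebuild with K48R. Our constructs already have that substitution, so lysine 48 cannot account for a shortfall. Routine checks therefore apply. We will blot lysates for bait expression and for a conjugate ladder relative to ΔGG, compare input, flow-through and eluate for purification losses, and examine replicate number, agreement and missing values. We will retain the constructs, correct any failing step, and repeat the enrichment analysis.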